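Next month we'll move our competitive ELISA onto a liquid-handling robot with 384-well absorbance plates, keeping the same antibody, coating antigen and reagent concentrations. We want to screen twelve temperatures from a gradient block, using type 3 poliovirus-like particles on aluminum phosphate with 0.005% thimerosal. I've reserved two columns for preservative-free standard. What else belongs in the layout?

Thimerosal lowers this assay's signal ceiling and changes its slope without heat, so a robot gives you no grounds to share the standard's shape. Devote an initial plate to diluted antigen-free placebo and unheated particles, each plus and minus thimerosal. Suppressed placebo wells signal interference.

Would an unheated reference of the same recipe then give accurate readings? I'd guess so, since it carries equal preservative at each dilution, though it cannot reveal its own deterioration. If you find interference, give it two columns, and start screening once full- and half-strength controls recover at 80–120%.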